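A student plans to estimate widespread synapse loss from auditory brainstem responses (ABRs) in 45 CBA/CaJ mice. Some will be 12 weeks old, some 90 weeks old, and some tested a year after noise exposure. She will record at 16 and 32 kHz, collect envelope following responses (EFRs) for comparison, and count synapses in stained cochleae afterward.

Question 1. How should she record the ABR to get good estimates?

She should measure wave 1 amplitude at 60 dB SPL, averaging 512 artifact-free responses to 5 ms tone pips. In this mixture of mice, that predicts counts better than the conventional 80 dB amplitude. She can expect the error to shrink by around half a synapse per inner hair cell, to around two. The benefit applies to broad loss like hers. For focal damage shortly after exposure, she would stay at 80 dB.

Question 2. How can she judge fairly whether the EFR is the better test?

She should fit each measure to the histological counts and compare errors on held-out animals, making sure the 60 dB ABR is among the candidates. A good EFR protocol uses 1000 Hz rectangular modulation at 70 dB SPL. It outperforms wave 1 at 80 dB but comes out about even with wave 1 at 60 dB, so a contest using only loud pips would sell the ABR short. Since she is collecting both responses, she should also fit the EFR and the 60 dB amplitude together, which predicts a little better than either separately.

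Question 3. What must she do before describing the 60 dB amplitude as more specific to synapses?

She needs recordings at 60, 70 and 80 dB, and should compare their cross-validated errors twice, first alone and then with age and ABR threshold as covariates. A lead that disappears on adjustment leaves specificity unresolved, because accounting for age also strips out true differences in synapse number. If 60 dB leads in neither analysis, she should keep her lab's usual level. If it leads in both, she should report that it carries synapse information beyond age and threshold.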